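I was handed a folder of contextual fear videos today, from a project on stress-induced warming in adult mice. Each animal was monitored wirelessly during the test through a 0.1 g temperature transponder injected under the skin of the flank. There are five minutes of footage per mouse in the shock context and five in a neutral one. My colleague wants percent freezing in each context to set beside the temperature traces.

I'll calibrate a motion threshold against hand-scored clips from each chamber, as I normally would. The wireless monitoring made me pause, because a transmitter and battery on the skull can lead a mouse to lean the hardware on the floor, and then I couldn't tell resting from freezing even by eye. But this is a tiny chip in the flank, with nothing weighing on the head, so I need no load pilot or extra cohort. I'll count subthreshold stretches lasting at least one second, express their total as a percentage of the five minutes, and compare contexts within mice.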